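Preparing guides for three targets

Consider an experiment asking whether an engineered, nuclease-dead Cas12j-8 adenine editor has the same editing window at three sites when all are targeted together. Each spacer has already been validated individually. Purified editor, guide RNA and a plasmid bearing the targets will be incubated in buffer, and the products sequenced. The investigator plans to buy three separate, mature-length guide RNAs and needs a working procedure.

Guide format depends on where the reaction occurs. In transfected HEK293T cells, arranging for separate guides can be unnecessary work, because this editor can use a plain repeat-spacer array despite its inactive RuvC site. How those guides become functional is unknown.

This experiment uses purified components in buffer. Under those conditions Cas12j needs RuvC to process an array, and no cellular enzymes are present. Buying separate mature guides is therefore appropriate.

1. Order each RNA with the mature repeat and its validated spacer, and check its integrity on a denaturing gel.

2. Incubate each guide separately with editor under RNase-free conditions, so that guides do not compete during loading.

3. Combine equal molar amounts of the three complexes and add the target plasmid.

4. Run each complex alone at the concentration it has in the combined reaction, and include a control without guide.

5. Stop replicate reactions at the same time, purify the DNA and sequence the targets.

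Plot background-corrected A-to-G conversion against spacer position, then compare each site's profile between the individual and combined reactions.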